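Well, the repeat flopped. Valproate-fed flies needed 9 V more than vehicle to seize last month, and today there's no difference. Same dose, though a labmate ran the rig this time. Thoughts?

My first bet is a difference in how the threshold was measured, though one failed repeat can't tell you which run was right. Start by comparing the raw vehicle thresholds. If they moved or became much noisier, suspect technique. If they held steady and only the valproate group fell, suspect drug delivery.

Electrode depth and placement change how much current reaches the brain, while a lower start, smaller steps or shorter rests can raise thresholds through repeated stimulation, possibly more in one group than the other. Your labmate may also call seizures differently. Rescore both sets of traces blind, compare the number of trains per fly, and watch each other do a couple of preparations. Then agree on placement, starting voltage, steps, rests and the seizure criterion. Check too that both groups weren't simply hitting the top of the range. Flies that never seized may have been protected by earlier trains, so scoring them at the maximum can inflate a difference. If there were many, or your starting voltages differed, compare the fraction seizing in fresh flies started low or above the typical threshold, for both treatments.

Next comes exposure, since the same concentration in food doesn't guarantee the same dose in the fly. Sodium valproate is hygroscopic, flies may eat less of drugged food, and a long wait off food before recording could let the effect fade. Make fresh food from dry stock, check intake with blue dye in spare flies, and match feeding duration, time off drug, age and sex.

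The other possibility is that last month's 9 V was an overestimate, particularly if the groups were small or you knew which was which. Put a confidence interval on each difference. If today's includes both zero and 9 V, the repeat was simply inconclusive.

To settle it, feed one cohort, have someone code the vials, and each run both treatments interleaved over the same few days. About ten flies per treatment each is reasonable if your standard deviation is around 5 V. An effect only in your hands points to technique, while an effect for both suggests today's batch or chance. If neither of you sees it despite good feeding, try half and double the dose alongside the original before building anything on last month's result.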